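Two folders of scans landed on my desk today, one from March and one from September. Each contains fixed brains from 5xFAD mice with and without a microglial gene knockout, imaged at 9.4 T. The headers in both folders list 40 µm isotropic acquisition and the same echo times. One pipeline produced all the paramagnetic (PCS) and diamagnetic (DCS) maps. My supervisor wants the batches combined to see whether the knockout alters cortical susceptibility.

Before pooling, I ask whether anything would make these maps incomparable. With DECOMPOSE-QSM in plaque-bearing cortex, the worry would be a batch acquired on a coarser grid, since that can inflate PCS and depress |DCS| without any change in the tissue. Both batches were acquired at 40 µm, so that problem does not arise. I can work directly from the existing maps.

I will apply the same atlas definition of cortex throughout, remove vessels and artifacts, and extract net susceptibility, PCS and |DCS| for each mouse. From those I will calculate the diamagnetic fraction as |DCS|/(|DCS| + PCS). Then I will fit a linear model to each measure, with genotype and batch as predictors. Both genotypes appear in both months, so the batch term can absorb ordinary session differences.

My report will show the individual animals and the genotype effect with its confidence interval. If the knockouts have higher PCS, I will read that as a difference in the tissue and request ferritin staining to see whether iron is a plausible source.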